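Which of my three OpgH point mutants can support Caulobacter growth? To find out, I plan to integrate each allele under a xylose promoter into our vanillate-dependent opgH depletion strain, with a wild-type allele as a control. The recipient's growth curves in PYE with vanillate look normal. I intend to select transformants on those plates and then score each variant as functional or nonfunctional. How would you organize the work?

You could wrongly label an allele toxic or nonfunctional because its transformants never appeared. Derivatives of this strain can be unrecoverable in PYE, however healthy the recipient looks.

Build all four in M2G with 0.5 mM vanillate, including recovery, selection and patching, and leave xylose out. Allow three to five days per plating at 30°C. Treat a missing strain as a construction problem, and check its medium before screening further.

Once the strains are verified, wash them and compare spot dilutions on vanillate, xylose and neither. Score function from those plates.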